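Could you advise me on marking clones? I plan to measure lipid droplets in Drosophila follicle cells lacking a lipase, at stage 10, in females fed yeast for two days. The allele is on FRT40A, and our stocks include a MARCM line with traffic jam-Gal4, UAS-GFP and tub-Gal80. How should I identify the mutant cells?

MARCM would mean trusting a label in a setting where you haven't verified it, and there it may pick out different cells. A dye that fills three neurons in one nematode probably fills a different trio in a relative. Any normal cells among your green ones would shrink the lipase's apparent effect.

With actin-Gal4, non-mutant follicle cells can turn green from stage 6, probably because Gal80 is outmatched. For your driver that is only a suspicion, which stage 10 chambers from matched flies lacking FLP should settle. If they contain green cells, mark clones by loss of ubiquitin-driven nuclear RFP. Injury can mimic that loss, so use needles, pipette only fixed tissue, and check clone-free ovaries for false patches.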